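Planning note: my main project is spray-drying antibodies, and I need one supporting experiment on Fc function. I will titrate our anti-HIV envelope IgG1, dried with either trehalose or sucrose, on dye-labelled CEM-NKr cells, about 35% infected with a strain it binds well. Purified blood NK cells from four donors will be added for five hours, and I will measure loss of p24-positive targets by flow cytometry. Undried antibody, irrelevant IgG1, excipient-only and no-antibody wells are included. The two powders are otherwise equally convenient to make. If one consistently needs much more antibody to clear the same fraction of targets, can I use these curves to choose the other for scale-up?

The assay measures antibody-dependent killing, which requires both envelope binding and engagement of CD16 on NK cells. A shifted curve would not show which end of the antibody had been damaged. For choosing a powder, however, that ambiguity matters little, since either kind of damage counts against the formulation.

The shift could in principle come from something other than the antibody. CEM-NKr cells resist direct NK killing, and the no-antibody and irrelevant IgG1 wells measure the remaining background. Excipient-only wells would expose an effect of either sugar. Donors differ in NK activity and CD16 genotype, but comparing the powders within each of four donors removes that as an explanation for a consistent difference.

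Shed gp120 can coat uninfected cells and make them targets for some antibodies, which distorts assays of total lysis. Here the readout follows p24-positive cells specifically, and 35% infection gives an ample population to count. Both powders also contain the same antibody and face the same targets, so bystander effects are unlikely to create a large difference between them. Five hours leaves little time for neutralization of viral spread to masquerade as killing.

Aggregation could alter Fc receptor engagement and make a damaged preparation look unusually potent. The undried antibody provides the reference for this, showing whether the better powder has retained normal activity or moved away from it. Full titrations also distinguish a real shift in potency from a difference at one arbitrary dose.

A large shift that repeats across donors is therefore unlikely to be an assay artefact, and there is no manufacturing advantage to weigh against it. The experiment can go ahead as planned, and the curves can be used to choose the powder that better preserves the undried antibody's potency for scale-up.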